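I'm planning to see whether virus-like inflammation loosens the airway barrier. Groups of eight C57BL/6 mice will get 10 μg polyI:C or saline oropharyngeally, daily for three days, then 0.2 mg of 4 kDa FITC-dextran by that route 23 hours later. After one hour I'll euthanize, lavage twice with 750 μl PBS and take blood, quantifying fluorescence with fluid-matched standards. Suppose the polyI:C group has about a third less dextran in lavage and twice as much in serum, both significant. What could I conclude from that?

Dextran missing from lavage hasn't necessarily crossed the epithelium. PolyI:C recruits and activates phagocytes, which could take some up, so I'd hesitate if lavage were your only readout. But dextran held in airway cells doesn't reach the blood, so uptake would tend to lower the serum signal, and yours doubles. Could cells digest it and release the label? They would have to process and export a sizeable amount within one hour, and dextran is broken down slowly in lysosomes, which is why it works as a lasting lysosomal marker. Uptake might account for a little of the lavage loss, but it can't plausibly explain both changes.

Less tracer in the airspace and more in the blood is what a leak predicts, and your matched standards cover the different fluorescence backgrounds of the two fluids. You could conclude that three days of polyI:C increases the permeability of the lung's epithelial barrier to 4 kDa dextran, measured about a day after the last dose. That supports your idea that virus-like inflammation loosens the barrier.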